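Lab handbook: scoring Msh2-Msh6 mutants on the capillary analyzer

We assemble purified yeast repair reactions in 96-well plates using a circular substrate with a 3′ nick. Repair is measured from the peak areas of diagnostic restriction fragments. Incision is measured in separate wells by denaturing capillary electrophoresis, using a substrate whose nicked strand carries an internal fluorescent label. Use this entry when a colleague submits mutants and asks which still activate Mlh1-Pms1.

Step 2 matters most. A plate run entirely at 100 mM KCl can give normal peaks for a defective mutant, however precise the instrument.

1. Calculate each well's salt at every stage as Σ(concentration × added volume)/reaction volume, then equalize wells being compared. Include storage buffers, because they can contribute tens of millimolar.

2. Lay out every mutant beside wild type at both 100 and 140 mM total KCl, since the higher level can uncover defects that the lower one hides. Evidence for this pair is scant. If wild type declines, try intermediate levels and keep the highest that preserves its activity.

3. Start with about 0.2 nM Exo1 and 5 nM DNA, adjusting until wells lacking Mlh1-Pms1 show little repair. Excess Exo1 bypasses incision by excising the long way around the circle. Even fully endonuclease-dependent repair can conceal a defect, so an inactive-enzyme control cannot replace step 2.

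4. Preincubate DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese, then dispense the remaining proteins. Preincubation with ATP fails without divalent metal, although the benefit of manganese may vary between preparations.

5. Run incision wells for thirty minutes without Exo1, RPA or polymerase, at exactly the salt totals used for repair. A two-hour repair endpoint can understate a partial defect.

6. Calculate (mutant − background)/(wild type − background) from at least three independent experiments, and label each value with its salt concentration. A lower ratio at higher salt marks a salt-sensitive defect.

7. If readouts conflict with each other or with genetics, audit the salt before repurifying anything. Increase it in the passing assay and decrease it in the failing one. Reversal of both results points to salt as the cause.

8. Confirm apparent proficiency in cells. Extra salt cannot be trusted to reveal functions the assay does not require, and a mutant unable to form sliding clamps may still trigger incision.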